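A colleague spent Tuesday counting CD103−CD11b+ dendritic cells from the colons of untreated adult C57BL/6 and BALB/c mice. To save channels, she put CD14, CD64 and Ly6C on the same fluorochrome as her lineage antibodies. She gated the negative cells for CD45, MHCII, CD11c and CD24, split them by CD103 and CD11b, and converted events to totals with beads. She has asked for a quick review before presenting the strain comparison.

Her totals omit real DCs, because the colon has a CD14+ DC subset that went into her dump channel. Simply dropping the CD14 antibody would admit atypical macrophages, which are negative for CD64, F4/80, CD88 and CX3CR1. The two populations together account for roughly 30% of the conventional gate. She should stain fresh samples with CD14 and CD26 in separate channels, then plot them within the CD103−CD11b+ gate. For each mouse, she should add the CD14−CD26+ and CD14+CD26+ counts to obtain DCs, and list CD14+CD26− cells separately as macrophages.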